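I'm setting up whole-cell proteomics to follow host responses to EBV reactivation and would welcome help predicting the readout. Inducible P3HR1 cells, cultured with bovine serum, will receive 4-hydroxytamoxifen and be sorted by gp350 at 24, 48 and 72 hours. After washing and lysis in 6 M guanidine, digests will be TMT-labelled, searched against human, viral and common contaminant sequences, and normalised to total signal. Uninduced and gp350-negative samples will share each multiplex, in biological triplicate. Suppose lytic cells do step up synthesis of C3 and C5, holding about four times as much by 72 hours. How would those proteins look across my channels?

My first thought is the serum, because it contains bovine C3 and C5, and some could remain on washed cells or enter damaged ones. Peptides identical between the species would then mix serum signal with cellular signal. But with sequence identity of roughly 80%, most tryptic peptides will differ somewhere, so real human synthesis should provide distinguishing peptides. Carryover would have to be heavy, and shared peptides dominate quantification, to hide a fourfold rise. I'd check that the contaminant list includes both bovine proteins and use human-specific peptides.

Next I think about TMT co-isolation. These are probably scarce proteins in a B-cell line, so unchanged background ions will pull their ratios towards one. If background supplied a third of the baseline reporter signal, fourfold would read as threefold. That affects the size while preserving the direction.

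I also wonder about normalising to total signal during host shutoff. This reports each protein's share of the total, but erasing the increase would require lytic cells to hold about four times as much protein overall, which is implausible.

So I'd expect human C3 and C5, where detected, to be low in the uninduced channels, near that baseline in gp350-negative cells, and raised in gp350-positive cells, probably building towards 72 hours. My rough estimate at that point is two- to fourfold, nearer four with MS3 quantification. Some gp350-negative cells may be early or abortively lytic and lift those channels slightly, but the increase in the positive channels should be clear.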